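A veterinary parasitologist would naturally assume that DNA from a commercial extraction kit is ready for PCR. With cat faeces, it often isn't. Inhibitors come through, amplification lags, and parasites are missed. Prewashing with solvents helps only partly. More generally, purification can recover a target without making it detectable.

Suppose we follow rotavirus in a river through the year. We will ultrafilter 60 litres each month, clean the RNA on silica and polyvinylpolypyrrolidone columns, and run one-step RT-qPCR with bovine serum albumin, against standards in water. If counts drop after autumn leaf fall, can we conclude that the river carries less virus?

Our samples have a changing background that the standards lack, and when background interferes with a reaction, more of it looks like less target. The river concentrate is our faecal extract, and humic substances from leaves are its inhibitors. The autumn decline could therefore be false.

Having cleaned twice already, we turn to the mix. Albumin by itself may barely touch what remains. Supplement it with T4 gene 32 protein at 25 ng/µL, for standards too, which can bring signals five to eight cycles earlier. That benefit isn't universal among laboratories, so verify it by spiking rotavirus RNA into extracts and water, with and without the protein. Check every month's extract, and dilute or repurify those delayed beyond two cycles before comparing seasons.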